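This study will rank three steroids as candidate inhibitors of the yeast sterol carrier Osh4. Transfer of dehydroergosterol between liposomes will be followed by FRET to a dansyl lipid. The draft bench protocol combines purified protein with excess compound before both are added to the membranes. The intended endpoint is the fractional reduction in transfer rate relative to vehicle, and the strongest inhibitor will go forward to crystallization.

Addition order will be settled before any ranking. Human Aster domains premixed with certain steroids stall and then accelerate when carrying TopFluor-cholesterol between DOPC liposomes, so early slopes exaggerate sustained inhibition. Our protein and cargo differ, which makes this a reason to check.

At three doses, with vehicle and protein-free controls at matched solvent, we will compare premixing against incubating compound with liposomes for two minutes and adding Osh4 last. Readings will be taken every ten seconds for at least ten minutes, and extended while any trace remains stalled or accelerating.

Every curve will be examined in full. If neither order lags, initial rates stand. If only premixing lags, protein will go last. A lag in both will prompt checks of the vehicle trace, mixing and solubility, followed by a trial of longer liposome incubation.

Without a lag, inhibition will be 1 − v(compound)/v(vehicle), where v is the initial slope less its protein-free counterpart. Lagging curves will have their steepest slope and delay reported separately. All three steroids will be ranked under one addition order and one lipid concentration.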